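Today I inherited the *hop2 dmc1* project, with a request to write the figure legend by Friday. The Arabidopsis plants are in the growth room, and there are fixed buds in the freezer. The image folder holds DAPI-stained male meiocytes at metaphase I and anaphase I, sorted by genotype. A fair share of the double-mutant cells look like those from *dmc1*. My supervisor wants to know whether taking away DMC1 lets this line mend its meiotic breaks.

Every image I have was taken while sister centromeres were still joined. A broken chromatid could be lying against its sister and passing for whole, so counting these cells could overstate rescue. Cohesion is the likely explanation, though unresolved links snapping later might contribute.

Arabidopsis meiocytes carry on despite damage, so I can look later. I'll spread the frozen buds until I have at least 50 or so anaphase II to early telophase II cells from each of wild type, *hop2*, *dmc1* and the double, drawn from several plants. Metaphase II gets its own column. I'll note bridges and fragment numbers, then work out the damaged fraction by plant and stage. Lopsided segregation of whole chromosomes won't count as damage.

I'll also open siliques. My benchmark is the meagre seed set of *dmc1*, and falling short of it would argue against full rescue.

The legend can say "repair restored" only if late cells resemble *dmc1* and I have evidence that breaks form. If almost all are fragmented, I'll write "milder phenotype, repair still defective".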